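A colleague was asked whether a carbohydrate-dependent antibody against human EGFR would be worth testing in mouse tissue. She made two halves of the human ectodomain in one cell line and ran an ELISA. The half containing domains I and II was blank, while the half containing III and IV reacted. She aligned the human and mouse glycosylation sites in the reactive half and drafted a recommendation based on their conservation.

Fragment signals arise from whatever each construct displays, and new boundaries may alter exposure or sugar processing. Domain I could therefore bind alone although its parent half was blank in the same host. The frequency of this is unknown, but her alignment may cover the wrong region.

She should assay all four domains separately, then disable every N-glycosylation site individually in any that react, complex-type sites included. Mutations that weaken binding need retesting, alone and jointly, in the complete ectodomain. Only sites confirmed there should inform her prediction about mouse EGFR.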